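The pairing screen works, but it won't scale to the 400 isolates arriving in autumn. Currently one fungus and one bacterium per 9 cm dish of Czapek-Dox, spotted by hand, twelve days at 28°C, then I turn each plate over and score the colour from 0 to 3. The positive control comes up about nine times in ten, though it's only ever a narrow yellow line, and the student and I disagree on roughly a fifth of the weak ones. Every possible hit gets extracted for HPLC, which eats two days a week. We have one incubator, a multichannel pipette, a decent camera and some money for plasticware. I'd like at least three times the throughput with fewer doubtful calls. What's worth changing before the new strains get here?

I'd move to multiwell plates and strengthen the signal, since that narrow line probably causes most of your doubtful calls.

1. In 12-well plates, use 2 ml of agar per well and mix in a few fungal spores, then spot the bacterium on top to widen the contact zone. If the fungus overruns it, give the bacterium two or three days' start.
2. Even Czapek-Dox supports dense mycelium, which can colour poorly. So also try 6-well plates of agar without added carbon or nitrogen, feeding each organism from its own small plug of medium. Check that your fungus spreads and stays uncoloured alone.
3. Pilot both against your dishes, reading daily, as colour may appear well before day twelve. Fall back on 6-well plates if it's crowded.
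4. Run duplicates, with positive and fungus-only controls on each plate, and humidify to prevent drying.
5. Photograph undersides with fixed lighting and exposure, and set a yellowness threshold (Lab b* in Fiji) from the controls.
6. Retest hits beside the bacterium alone, freeze plugs, and batch only confirmed ones for HPLC.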